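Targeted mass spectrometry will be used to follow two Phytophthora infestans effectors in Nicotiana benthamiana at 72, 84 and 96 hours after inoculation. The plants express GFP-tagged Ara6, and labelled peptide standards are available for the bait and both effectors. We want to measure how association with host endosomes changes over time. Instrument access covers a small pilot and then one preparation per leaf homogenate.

Use anti-GFP captures from the 30,000 × g pellet, prepared without detergent, for the time course. Effectors co-purify mainly from this fraction, probably because it contains the larger endocytic compartments. Choosing the subsequent 100,000 × g pellet on the basis of small vesicle size risks measuring only a weak remainder, even if its crude digest contains bait and effector peptides. Because the supporting evidence is qualitative, the pilot will compare both eluates from equal tissue, as total effector and effector per captured bait, before the fraction is fixed.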